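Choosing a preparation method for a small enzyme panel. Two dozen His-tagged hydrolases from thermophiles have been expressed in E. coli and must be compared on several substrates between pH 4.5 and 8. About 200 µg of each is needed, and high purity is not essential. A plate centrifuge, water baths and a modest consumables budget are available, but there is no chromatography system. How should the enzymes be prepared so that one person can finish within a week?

Use heat treatment of the lysates, processing all 24 in parallel, provided the enzymes pass the acid solubility check in step 5. Most E. coli proteins precipitate at 65 to 70 °C while thermophilic enzymes generally stay soluble, giving adequate purity for almost no cost.

1. On day one, take pellets from about 25 to 50 mL of culture each, which is usually ample for 200 µg. Include an empty vector control and carry it through every step and assay to reveal host activity.
2. Resuspend each in 2 mL of 20 mM HEPES, 150 mM NaCl, pH 7.5. Add 0.5 mg/mL lysozyme, a little DNase and 2 mM magnesium chloride, then freeze and thaw two or three times. Weak buffer lets the assay buffers set the pH.
3. Save half unheated, then heat the rest at 65 °C for 20 minutes. Use 55 to 60 °C for enzymes from moderate thermophiles. Chill, and spin in deep-well plates at 3,000 to 4,000 g for 30 minutes.
4. On day two, run the unheated lysates and heated supernatants on gels. Estimate each target band against BSA standards, since total protein would mislead when purity varies.
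5. Hold a little of each at pH 4.5 at the assay concentration and temperature for the assay duration, then spin and compare supernatant and pellet on a gel. A heat-treated enzyme can precipitate in acid and look inactive where an affinity-purified preparation would stay soluble, though how often is uncertain. Residual host proteins can also precipitate and distort absorbance readings, so spin stopped reactions before reading if they cloud.
6. Use day three to rescue difficult enzymes, and days four and five for assays in overlapping buffers, with substrate blanks at every pH. Keep working stocks at 4 °C and freeze a spare aliquot.

For enzymes that are lost on heating, precipitate in acid, express weakly or suffer from host background, use batch nickel purification on unheated lysate. About 50 to 100 µL of resin per sample in a filter plate is enough. Wash with 20 mM imidazole, elute with 250 mM near pH 7.5 and desalt, because imidazole shifts the assay pH and hydrolyses nitrophenyl esters. Acidify only when assembling reactions, and repeat the solubility check. This is also the better route for the whole panel if several enzymes fail step 5 or accurate specific activities are required.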